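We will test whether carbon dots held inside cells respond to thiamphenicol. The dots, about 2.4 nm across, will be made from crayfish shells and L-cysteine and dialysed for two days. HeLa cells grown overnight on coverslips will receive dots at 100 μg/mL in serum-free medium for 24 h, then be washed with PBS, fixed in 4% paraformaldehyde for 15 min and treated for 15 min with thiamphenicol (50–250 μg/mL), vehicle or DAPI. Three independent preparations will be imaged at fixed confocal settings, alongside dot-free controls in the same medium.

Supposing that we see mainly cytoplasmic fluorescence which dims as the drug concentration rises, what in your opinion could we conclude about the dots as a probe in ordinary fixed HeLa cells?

My first question is what state the cells are in after a day with dots and no serum. If loading killed many of them, I could be looking at dots stuck in damaged cells. That would require substantial toxicity, though, and carbon dots of this general kind are usually well tolerated at 100 μg/mL. Two days of dialysis should remove most small reactive leftovers, and HeLa cells generally survive 24 hours without serum. Dead cells also tend to detach and wash away, while widespread rounding or condensed nuclei would stand out against the dot-free controls and in the DAPI images. Mild stress is possible, but it wouldn't explain graded dimming by a drug added after fixation.

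Next I ask whether the signal could fall without the dots responding. Such small particles might leak from fixed cells, and imaging could bleach them. However, vehicle-treated cells undergo the same incubation and imaging, so those losses should be shared rather than increase with thiamphenicol concentration. The dot-free controls show how much is autofluorescence. Nor should the drug simply screen the light, since it absorbs mainly below 300 nm, well short of usual confocal excitation wavelengths.

I also consider how far the result reaches. Fixed cells admit small molecules fairly readily and have no active uptake or metabolism, which makes direct quenching a sensible reading but says little about performance in living cells.

I would conclude that the dots load into HeLa cells, remain mainly cytoplasmic after fixation and still respond to thiamphenicol, dimming with concentration over 50–250 μg/mL. That supports their use as a qualitative probe in ordinary fixed HeLa cells under these conditions, and loading toxicity is unlikely to overturn it. Selectivity, absolute intracellular concentrations and live-cell sensing would be separate claims.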